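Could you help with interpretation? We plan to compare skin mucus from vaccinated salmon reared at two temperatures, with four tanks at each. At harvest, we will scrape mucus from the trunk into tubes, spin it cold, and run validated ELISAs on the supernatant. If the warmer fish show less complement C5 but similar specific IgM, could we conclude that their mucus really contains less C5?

A low value for just one mucus protein can bring collection losses to mind. Large fibrous surfaces can hold back some dissolved molecules while releasing others. With salmon mucus, medical wipes lose C5 while preserving specific IgM, gauze does the opposite, and cotton loses both, presumably through binding. That is why people who blot fish must choose a material for each analyte.

Such loss requires an absorbent, however, and your mucus goes from scraper to tube without meeting one. It is already the kind of sample against which absorbents are judged.

Go ahead as planned, and compare concentrations with tanks as your replicates. If the difference is consistent, report that the warmer fish have a lower C5 concentration in their skin mucus.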